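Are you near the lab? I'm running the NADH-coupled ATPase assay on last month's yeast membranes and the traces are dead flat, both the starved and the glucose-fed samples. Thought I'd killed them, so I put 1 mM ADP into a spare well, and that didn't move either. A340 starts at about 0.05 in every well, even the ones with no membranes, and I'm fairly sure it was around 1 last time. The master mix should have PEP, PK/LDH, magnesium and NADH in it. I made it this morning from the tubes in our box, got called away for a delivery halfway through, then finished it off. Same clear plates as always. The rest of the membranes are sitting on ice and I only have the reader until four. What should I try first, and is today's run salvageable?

I can't come to the lab, but my best bet is that the NADH was left out during the interruption, and today's run is very likely salvageable. An A340 of 0.05 is about what plate and buffer give alone. With no NADH to consume, even ADP can't move the trace, so this says nothing against your membranes. Keep them on ice.

1. Add NADH to about 0.3 mM in a spare well of master mix without membranes or ADP. In 200 µl, A340 should rise to roughly 1. If it doesn't, confirm the reader is at 340 nm and make fresh NADH from powder, checking that the tube wasn't NAD+. A 10 mM stock is about 7 mg/ml of the disodium salt, ideally in Tris at pH 8.
2. Watch that well for two minutes. If the absorbance rises and then falls by itself, something is consuming NADH, probably ADP in the ATP or pyruvate in the PEP. Remake the mix with fresh stocks.
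3. If it holds steady, add 1 mM ADP. It should drop within a minute or two. If it doesn't, PEP, magnesium or PK/LDH is missing or bad too.
4. If both tests pass, add NADH to the remaining mix. Otherwise, or if time is tight, remake it, ticking off each ingredient. Typical final amounts are 0.3 mM NADH, 2 mM PEP, about 10 U/ml each of PK and LDH, 50 mM KCl and magnesium a few mM above the ATP.
5. Set up fresh wells, start with ATP, and read for 15 to 20 minutes. Include no-membrane and vanadate controls, and run starved and glucose-fed samples together.

If you're measuring Pma1 in crude membranes, the starved sample may show little even with a working mix, because starvation and frozen storage both lower its activity. Other ATPases also respond to vanadate, so add wells with 40 µM oligomycin and subtract that drop in rate from the drop with vanadate, with 5 mM azide throughout. If what remains is within replicate scatter, call it undetectable and repeat both conditions with fresh membranes.

Don't rescue the old wells, because any that had ATP and membranes will have accumulated pyruvate that eats the new NADH. The checks take about 15 minutes. If you can't get it working by four, snap-freeze the membranes in aliquots, treating both samples alike, though another freeze may cost more activity.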